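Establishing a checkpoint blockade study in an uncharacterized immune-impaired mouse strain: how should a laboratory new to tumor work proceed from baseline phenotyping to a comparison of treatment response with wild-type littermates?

Begin with blood counts and spleen and node flow on about five mice per genotype, measuring absolute T, B, NK and myeloid numbers. Confirm the genetic background, since the tumor must be syngeneic.

Next, pilot tumor growth in five per genotype, using 500,000 mycoplasma-free MC38 cells subcutaneously for C57BL/6. Have an experienced colleague teach implantation and humane endpoints. Just-palpable tumors can respond despite severe T-cell depletion, and larger tumors' responses vary between laboratories, so pilot anti-PD-1 in both genotypes at several sizes, including 100 to 200 mm³. If larger tumors resist even in wild types, pilot chemoradiotherapy before antibody, provided the strain tolerates it.

Then compare both genotypes with anti-PD-1 or isotype, using 12 to 15 sex-matched, cohoused littermates per group. Randomize at the largest size where wild types clearly respond, give 200 µg IP every three days for four doses, and measure blind three times weekly. Test the genotype-by-treatment interaction, because faster baseline growth can masquerade as resistance.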